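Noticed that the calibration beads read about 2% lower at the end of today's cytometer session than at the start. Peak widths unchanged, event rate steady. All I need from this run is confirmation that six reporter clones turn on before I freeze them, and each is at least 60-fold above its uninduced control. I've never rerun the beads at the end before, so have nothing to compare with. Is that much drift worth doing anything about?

No, go ahead and freeze your clones. A 2% shift over a session is ordinary cytometer variation, often from temperature or laser output, and the unchanged peak widths and steady event rate suggest that the fluidics and alignment were fine. At worst, it would move a 60-fold induction to about 59 or 61, so there's nothing to correct or rerun. Just note both bead readings with the data, which gives you a comparison for next time.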